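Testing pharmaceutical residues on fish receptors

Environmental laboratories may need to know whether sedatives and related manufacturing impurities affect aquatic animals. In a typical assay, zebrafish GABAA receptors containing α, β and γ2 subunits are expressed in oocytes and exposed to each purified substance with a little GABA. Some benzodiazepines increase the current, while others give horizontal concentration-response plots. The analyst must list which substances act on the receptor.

A horizontal plot records only a net effect. Enhancement at the benzodiazepine site can conceal inhibition elsewhere, particularly among 4′-halogenated compounds. Before listing any substance as inactive, retest it over 1–3000 nM at GABA EC10 with 3 µM flumazenil, confirming that this blocks diazepam enhancement.

Calculate I(GABA + flumazenil + substance) / I(GABA + flumazenil), corrected against time-matched controls. A reproducible, concentration-dependent fall below 1 reveals the inhibition. Masking rests on little evidence and may differ in fish, so check whether receptors lacking the site show inhibition without flumazenil.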